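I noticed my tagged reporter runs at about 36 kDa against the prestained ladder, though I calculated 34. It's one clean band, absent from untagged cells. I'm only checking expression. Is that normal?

Yes, that is normal. A 2 kDa difference is about 6 percent, well within the accuracy of SDS-PAGE. A single clean band near the predicted size that is absent from untagged cells is good evidence that your reporter is expressed.

Prestained ladders give only approximate sizes, because the attached dye alters migration and the apparent weights vary with the gel and buffer system. Proteins also migrate a little differently depending on their composition, and charged tags such as FLAG or Myc often make them look slightly larger. If your 34 kDa calculation left out the tag and linker, those alone could account for the gap.

You don't need any further experiments for an expression check. Record it as running at about 36 kDa (predicted 34 kDa), keep the untagged lane in the saved image, and carry on.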